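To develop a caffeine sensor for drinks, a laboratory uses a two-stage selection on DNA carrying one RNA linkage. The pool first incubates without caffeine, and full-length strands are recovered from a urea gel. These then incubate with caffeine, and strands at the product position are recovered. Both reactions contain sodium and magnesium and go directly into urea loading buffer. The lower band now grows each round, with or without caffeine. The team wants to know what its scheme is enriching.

Most people would first lengthen the caffeine-free incubation to remove unregulated catalysts. Working out who survives shows why that may fail.

Carried-over cations let some intact guanine-rich strands fold in urea and migrate with the product. Suppose such a strand does so with probability p. It passes the first gel with probability 1 − p and the second with probability p, giving a survival of p(1 − p). At p = 0.5, a quarter survive each round without ever cleaving, enough to outcompete weak sensors.

The remedy is to drive p toward zero at both stages. Add EDTA at twice the magnesium concentration. Remove sodium by ethanol precipitation and a 70% ethanol wash, then dissolve in 7 M urea with EDTA and no added salt. Heat for five minutes at 90 °C and load instantly, since cooling permits refolding within minutes.

Nobody knows how common this takeover is, so test the pool. Elute the lower band, heat it salt-free and rerun it immediately against markers. If most runs full length, return to an early pool.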